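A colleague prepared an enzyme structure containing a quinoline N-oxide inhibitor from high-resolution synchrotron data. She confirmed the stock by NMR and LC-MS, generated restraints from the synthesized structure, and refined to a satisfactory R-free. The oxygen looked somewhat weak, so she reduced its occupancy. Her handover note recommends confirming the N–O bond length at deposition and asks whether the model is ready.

The model is not ready, because nothing yet establishes where the oxygen is. Reduced occupancy allows for loss but overlooks migration to carbon, which would most likely produce the 2-quinolone. The N–O length largely repeats the restraint, R-free barely responds to one atom, and the stock analyses precede irradiation.

She should calculate a simulated-annealing omit map with the ligand and surrounding waters excluded, fix the ring orientation from its shape and substituents, and look for oxygen around the ring. Positive density 1.2–1.4 Å from a carbon next to nitrogen would call for parallel refinements with separate restraints for each isomer. Local difference peaks, oxygen B-factors relative to the ring, and hydrogen bonding should decide. A mixture is justified only by density at both positions.

The entry should define the species observed and record the one supplied. An undecidable map means keeping the N-oxide with the doubt stated. Contacts of a migrated oxygen cannot explain the inhibitor's potency. Since evidence for a radiation cause is limited, she should seek growth with dose before asserting it.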